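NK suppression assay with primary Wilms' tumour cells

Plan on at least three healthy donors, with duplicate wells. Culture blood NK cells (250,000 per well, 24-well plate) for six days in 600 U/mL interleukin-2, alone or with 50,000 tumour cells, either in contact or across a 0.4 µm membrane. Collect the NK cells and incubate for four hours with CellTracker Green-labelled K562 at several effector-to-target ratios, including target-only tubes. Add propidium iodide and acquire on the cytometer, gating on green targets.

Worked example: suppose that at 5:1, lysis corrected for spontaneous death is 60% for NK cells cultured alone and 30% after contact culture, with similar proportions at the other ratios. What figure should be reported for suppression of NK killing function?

Cells collected from contact wells may include tumour cells, which could inflate the effector count or compete with K562 for NK attention. They are not green, so they will not be scored as targets.

Could carryover explain the fall? Tumour cells make up only a sixth of the starting mixture, and because they adhere, most should stay behind when the NK cells are gently collected, even if they have grown. Carryover at the full starting proportion would lower a nominal 5:1 ratio to about 4.2:1. On a simple exponential killing curve, that would take lysis from 60% to roughly 53%, whereas reaching 30% would require losing about three-fifths of the effectors. A small number of unlabelled competitors is also unlikely to close that gap.

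The comparison can therefore be used directly: (60 − 30) / 60 × 100 = 50%. Calculate this for each donor against that donor's own control, then give the mean and spread. For this example, report 50% suppression of NK killing at 5:1, a fall of 30 percentage points.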